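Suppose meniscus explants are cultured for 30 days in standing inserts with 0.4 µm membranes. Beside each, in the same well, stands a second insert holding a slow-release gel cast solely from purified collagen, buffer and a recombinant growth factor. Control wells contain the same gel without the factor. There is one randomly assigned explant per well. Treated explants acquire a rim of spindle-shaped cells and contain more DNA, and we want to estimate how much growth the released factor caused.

Begin with where the measured DNA can come from. At harvest, D = B + G + M, where B is the explant's starting DNA, G is its own net gain, and M is DNA in cells arriving from elsewhere. Random assignment balances B on average, so the expected difference between groups is ΔG + ΔM.

The last term matters when living tissue containing motile cells shares the well for weeks. Fibroblasts can then reach the other insert and mimic outgrowth. Evidence for this is qualitative and laboratories disagree, so with a living source you should check for its marker in your recipients.

These gels contain only collagen, buffer and growth factor. With no source cells, M is zero in both groups, and the usual comparison estimates ΔG directly.

Therefore, subtract mean control DNA from mean treated DNA. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of wells. Report the difference with a Welch confidence interval. The rim is the explant's own outgrowth, and the difference can be attributed to the released factor.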